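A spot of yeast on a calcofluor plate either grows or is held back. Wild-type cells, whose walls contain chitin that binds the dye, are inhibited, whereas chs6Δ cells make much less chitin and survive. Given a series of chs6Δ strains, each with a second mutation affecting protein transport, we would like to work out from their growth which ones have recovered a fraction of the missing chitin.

As a rough model, write stress as D × (C + N), where D is dose, C is the contribution of chitin and N is vulnerability from other defects. Growth fails above a threshold.

A partial suppressor raises C only slightly, so on YPD at 50 µg/mL it can stay below that threshold. Doubling D multiplies both terms. At 100 µg/mL, a mutant with large N can therefore fail without additional chitin.

It follows that we should hold D moderate and raise C. Cells reportedly make more chitin on synthetic complete medium, so use that with about 50 µg/mL calcofluor. Dye precipitates in the unbuffered medium, so first add potassium phosphate, pH 7.0, to 70 mM.

The explanation is tentative and the evidence slight, so locate the threshold in your own background. Take the lowest dose at which chs6Δ apl6Δ (modestly raised C) separates from chs6Δ while chs6Δ apl1Δ (raised N) is spared. Spot tenfold dilutions with and without dye, and retain reproducible, dye-dependent differences from chs6Δ. Because growth reports only the sum, confirm each candidate by measuring chitin directly.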